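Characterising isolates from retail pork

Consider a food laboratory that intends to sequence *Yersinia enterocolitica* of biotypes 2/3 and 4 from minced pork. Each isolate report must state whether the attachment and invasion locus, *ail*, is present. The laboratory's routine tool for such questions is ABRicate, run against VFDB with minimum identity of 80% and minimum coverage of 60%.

Here the routine tool can mislead. With one database version, it fails to report *ail* in entire collections of carriers belonging to these biotypes. It still detects other virulence genes and, in working experience, the *ail* of *Y. pseudotuberculosis*, so neither validates a negative. Only detection of known *Y. enterocolitica* carriers from the surveyed lineages, by the same pipeline, does that.

Genome annotation with Bakta 1.10.1, followed by scripted extraction of *ail*, recovers the missed carriers. A laboratory without passing controls should therefore annotate before writing "absent" on any report.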